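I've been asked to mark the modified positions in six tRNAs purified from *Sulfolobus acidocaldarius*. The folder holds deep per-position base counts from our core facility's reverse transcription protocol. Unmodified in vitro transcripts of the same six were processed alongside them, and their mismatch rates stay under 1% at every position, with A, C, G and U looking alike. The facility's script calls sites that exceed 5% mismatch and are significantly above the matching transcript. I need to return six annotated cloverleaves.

The first thing to settle is whether 5% clears the background at all four bases. It fails to do so in archaeal OTTR-seq libraries made with BoMoC, where apparently unmodified G and C often run above 5%, and deep coverage makes them significant as well. With data like those, I would require over 10% for G/C while leaving A/U at 5%.

My transcripts answer the question directly. They have the same sequences, went through the same handling, and never reach 1%, even at G or C. There is no elevated background to allow for, and raising the G/C cutoff would only cost me partial or weakly detected modifications.

I'll run the script as it stands. At each position it should divide mismatches by coverage, compare the native tRNA with its transcript, and keep sites above 5% whose adjusted p is below 0.05. Those go on the cloverleaves. The legend will say that unmarked positions may still be modified, since pseudouridine and ribose methylations leave little mismatch signal.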